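Prion-infected brain slices are meant to reveal whether a drug protects neurons. I read that slices from normal mice take around twenty weeks to show damage, so an endpoint adapted from fast slices that overproduce prion protein finds nothing to prevent. What I take from this is that a timetable inherited from quick material can turn "late" into "never".

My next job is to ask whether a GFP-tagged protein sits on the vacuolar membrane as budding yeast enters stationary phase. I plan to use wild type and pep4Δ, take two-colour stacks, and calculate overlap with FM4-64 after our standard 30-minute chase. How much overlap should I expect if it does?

My chase is inherited too. Log-phase cells are my fast slices, and dye reaching the vacuole is the event I might stop too soon to see. With red still at the surface and in endosomes, overlap will be low, and I could wrongly reject a vacuolar location.

The slices can't tell me how long to wait. That is a yeast fact, still unexplained: delivery slows enough in early stationary phase to warrant about 3 hours for wild type, and pep4Δ often hasn't finished by then. I'll try 3, 4 and 5 hours in spent medium and choose for each strain, staggering pulses to match culture age. If mutant rims never become clear, I'll locate vacuoles by transmitted light.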